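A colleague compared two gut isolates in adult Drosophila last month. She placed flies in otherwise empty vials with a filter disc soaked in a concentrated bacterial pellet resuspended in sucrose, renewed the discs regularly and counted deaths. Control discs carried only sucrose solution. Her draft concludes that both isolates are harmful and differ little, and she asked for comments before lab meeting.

The conclusion is premature, because only the controls had anything clean to drink. Water restriction may contribute to the deaths, and it can penalise a mild isolate most, making different strains look alike. This is known from limited mosquito work and needs checking in flies.

Repeat every treatment with a separate sterile water wick, retaining matched vials without one. Compare the gain in median survival across isolates, and report the conditions separately. Plate guts too, since water might reduce exposure. Excess deaths that persist with water are unlikely to reflect thirst alone.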